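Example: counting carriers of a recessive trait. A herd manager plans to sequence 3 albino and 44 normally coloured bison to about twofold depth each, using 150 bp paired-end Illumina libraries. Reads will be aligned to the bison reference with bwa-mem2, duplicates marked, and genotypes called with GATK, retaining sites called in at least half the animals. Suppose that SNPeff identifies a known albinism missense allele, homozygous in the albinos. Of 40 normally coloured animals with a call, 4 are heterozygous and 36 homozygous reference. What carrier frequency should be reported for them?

The tempting figure is 4 of 40, or 10%, but counting hard genotype calls assumes enough reads to see both chromosomes. That holds at thirtyfold depth and fails at twofold. A carrier with one read shows only the reference allele half the time, and with two reads a quarter of the time. Your filter on the fraction of animals called does nothing to prevent this.

With roughly Poisson coverage averaging two, about 27% of carriers with any reads will show only reference, 27% only the albino allele, and 46% both. Those in the first group are hidden among your 36 reference homozygotes. None of your normal animals was called homozygous for the variant, so your four may include every animal with a variant read, which would imply about 4/0.73, or five to six carriers. If calls effectively required both alleles, the correction is nearer 4/0.46, or nine.

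False variant calls could push the other way, but they should be rare. A specific base error occurs at roughly one read in a thousand, and you have only about 90 reads at this site. A known causal allele matching the albinos is also unlikely to be an alignment artefact.

I would report four carriers detected among 40, stating that 10% is probably an underestimate. The true frequency is likelier around 15%, possibly 20% or more, with wide uncertainty. Genotype likelihoods would give a better estimate from these reads, but for a reportable figure or breeding decisions, type this site in all 44 by PCR and Sanger sequencing. Don't clear any animal as a noncarrier on the present calls.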